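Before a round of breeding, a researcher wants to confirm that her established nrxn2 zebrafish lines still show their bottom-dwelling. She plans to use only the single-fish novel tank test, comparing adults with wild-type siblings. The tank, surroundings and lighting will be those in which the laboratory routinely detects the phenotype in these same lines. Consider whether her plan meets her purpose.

1. When can a single setting mislead?

It can mislead when a line or enclosure is new. Enclosure can conceal nrxn2 bottom-dwelling and uncover nrxn1 surface-dwelling in shoals without visibly affecting wild types, so such work needs exposed and enclosed comparisons.

2. Which fact settles this case?

Her exact set-up, including surroundings and lighting, already detects this phenotype in these lines, and confirmation is all she wants.

3. What should she do?

She should run the usual novel tank test alone, comparing time in the bottom third between genotypes with individual fish as replicates.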